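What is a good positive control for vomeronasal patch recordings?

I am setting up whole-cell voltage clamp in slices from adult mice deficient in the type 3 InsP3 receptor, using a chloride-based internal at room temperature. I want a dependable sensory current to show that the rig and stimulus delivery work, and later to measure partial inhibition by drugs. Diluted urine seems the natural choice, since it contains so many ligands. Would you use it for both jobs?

Best answer: I would reach for 10 nM 17β-estradiol 3,17-disulfate (E1050). At −70 mV it evokes several hundred picoamperes in responsive apical neurons from such mice. Urine at 1:100 evokes about 3 pA, so a working rig can look dead and a partial block can vanish into the noise. The gap might come from the stimuli, from the cells that answer them, or from something else, with no clear favourite.

Screen plenty of apical cells before blaming your equipment. About 40% of neurons respond to urine, and perhaps fewer respond to this steroid.

Drug work also needs consistency. After a vehicle puff, give about five E1050 pulses, trying 5 s applications 4 min apart to begin with. Watch for rundown and calculate the coefficient of variation (CV). With n independent, stable responses per condition, CV × √(2/n) should fall below about 0.07 for a 20% block.

Make E1050 your positive control now. If it passes that test, use it for the drugs too, taking 1 − I(drug)/I(control) in each cell and checking washout.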